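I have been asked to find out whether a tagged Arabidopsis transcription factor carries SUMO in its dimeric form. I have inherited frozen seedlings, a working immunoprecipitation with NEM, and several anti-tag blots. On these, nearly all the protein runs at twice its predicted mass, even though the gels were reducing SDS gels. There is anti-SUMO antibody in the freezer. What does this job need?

My first instinct is to probe the dimer band. But anything that survives SDS might keep SUMO hidden on the membrane while displaying its tag, so a blank would settle nothing. I need to release the monomers. I'll keep an ordinary sample and give matched portions prolonged heating in reducing 2× SDS loading buffer, trying 5–60 minutes at 95°C as a first guess. I'll take the mildest treatment that turns nearly all dimer into monomer, then probe both samples for tag and SUMO, looking for new signal 15–20 kDa above the monomer.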